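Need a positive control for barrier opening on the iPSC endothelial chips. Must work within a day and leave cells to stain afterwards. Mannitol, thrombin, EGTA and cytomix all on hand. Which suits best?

EGTA suits best, because calcium removal opens junctions quickly without depending on receptor expression. Start with 4 to 5 mM in medium, at pH 7.4, in both compartments for 15 to 30 minutes. Keep it present during a short tracer assay, alongside a vehicle chip.

Watch the first chip by phase contrast and shorten the exposure if cells start lifting. Fix immediately with minimal washing, since loosened cells detach easily and restoring calcium lets junctions reseal. Expect broken or internalised VE-cadherin staining.

Choose cytomix for 16 to 20 hours instead if the control must demonstrate inflammatory opening. For serum-free EECM-BMEC-like cells, titrate around 25 pg/mL per cytokine on your line, since even 50 to 100 pg/mL can cause cell loss. Thrombin responses vary between iPSC differentiation protocols, and mannitol's transient effect is harder to time.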